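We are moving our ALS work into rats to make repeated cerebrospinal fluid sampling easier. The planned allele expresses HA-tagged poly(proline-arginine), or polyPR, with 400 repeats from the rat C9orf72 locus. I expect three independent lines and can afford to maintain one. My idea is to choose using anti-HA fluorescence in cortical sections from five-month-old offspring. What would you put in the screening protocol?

I would add a protein measurement on denatured cortex before dropping any line. In one heterozygous mouse line with this design, polyPR is expressed but escapes both HA and PR staining at six months. Whether rats behave similarly is unsettled, so check for it.

Fix one hemisphere per rat. Homogenize unfixed cortex from the other in RIPA plus 2% SDS and inhibitors, sonicate, and clear at 13,000g for 20 minutes at room temperature. Assay the supernatant in a Meso Scale Discovery sandwich format, capturing and detecting with anti-PR PR32B3 at 2 µg/ml. Include wild-type rat lysate for background and poly(glycine-arginine), or polyGR, lysate for specificity. This recipe works in mice and is a starting point for rats.

Stain the fixed side with anti-HA 3F10 and PR32B3 at 1:100, alongside wild-type, HA-tagged polyGR and, ideally, polyPR aggregate controls. Fix any failed control stain first. For lines negative in both assays, investigate transcript, repeat integrity and assay sensitivity. Keep any line positive only in lysate as a candidate, listed as expressing with unknown localization.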